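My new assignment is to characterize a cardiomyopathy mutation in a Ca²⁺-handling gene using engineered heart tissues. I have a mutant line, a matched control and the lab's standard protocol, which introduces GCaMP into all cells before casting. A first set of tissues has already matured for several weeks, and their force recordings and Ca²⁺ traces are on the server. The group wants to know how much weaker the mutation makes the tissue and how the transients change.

My first thought was that anything present in both lines drops out of the comparison. That requires both to respond alike, though. GCaMP buffers Ca²⁺ continuously, and Ca²⁺ handling is exactly where these lines differ. It could help the mutant and hinder the control, erasing much of the gap. Support for this is limited, and other mutations may differ, so I need my own test.

Most importantly, I need force from tissues that never expressed it. I'll give each line untransduced, empty-vector and sensor arms over several batches, holding viral dose, age, pacing and external Ca²⁺ constant where applicable. Taking R as the mutant mean divided by the control mean, I'll quote 1 − R from untransduced tissues.

After checking the vector's own effect, I'll estimate R(sensor) / R(empty vector), with an interval from the genotype-by-vector interaction on log force, allowing for batch. A value above one suggests masking, and raw forces will show who changed.

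I'll check the transients against sensor-free cells briefly loaded with Fura-2. For now, the server data get labeled as conditional on GCaMP and possibly understating the disease.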